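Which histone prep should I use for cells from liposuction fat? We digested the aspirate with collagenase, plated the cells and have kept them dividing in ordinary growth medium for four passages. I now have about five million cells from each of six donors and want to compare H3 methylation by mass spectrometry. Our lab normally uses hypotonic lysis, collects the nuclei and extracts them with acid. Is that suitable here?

Yes, use your normal protocol. Collecting nuclei becomes a liability with mature adipocytes, which are almost entirely oil. They can give poor, erratic histone yields that way, so it pays to homogenize them whole in 0.33 M sulfuric acid and remove the oil afterwards.

Your cells, however, have been dividing in growth medium for four passages. They are undifferentiated stromal cells, much like fibroblasts, with no giant lipid droplet. Their nuclei pellet readily, and they contain plenty of cytoplasmic protein that is worth removing.

Swell each sample for 30 minutes in 1 mL of cold hypotonic buffer with your usual inhibitors. Collect the nuclei at 10,000 × g for 10 minutes, resuspend them in 400 µL of 0.2 M sulfuric acid and rotate for 2 hours at 4°C. Clear the extract at 16,000 × g for 10 minutes, bring the supernatant to 25% trichloroacetic acid on ice, and wash the pelleted precipitate with cold acetone. Look at the core histone bands on a gel before submitting the samples.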